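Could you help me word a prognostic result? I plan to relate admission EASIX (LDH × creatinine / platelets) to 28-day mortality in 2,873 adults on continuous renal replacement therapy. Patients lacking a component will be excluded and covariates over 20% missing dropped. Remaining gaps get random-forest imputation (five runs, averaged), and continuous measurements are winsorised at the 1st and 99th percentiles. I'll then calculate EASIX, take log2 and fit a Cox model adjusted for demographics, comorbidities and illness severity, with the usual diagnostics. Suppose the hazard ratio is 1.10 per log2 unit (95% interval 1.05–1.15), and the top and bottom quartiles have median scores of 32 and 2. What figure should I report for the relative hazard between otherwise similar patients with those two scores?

I'll start with the scale. Going from 2 to 32 is a sixteenfold increase, or four doublings, so the model implies 1.10 to the fourth power, about 1.46. Raising the confidence limits to the same power gives 1.22 to 1.75.

That assumes each doubling carries about the same log hazard across this range. A marked threshold or plateau could change the contrast, but I have no indication of one, and your usual diagnostics should cover functional form. I am also interpolating within well-populated data, since the quartile medians sit near the 12.5th and 87.5th percentiles.

Could the preprocessing distort it? Winsorising changes only the outer 1% at each end of each component, so it should have little bearing on these scores, and log2 is taken afterwards, leaving the unit as one doubling. Averaging imputations understates uncertainty somewhat, but EASIX itself is never imputed and the covariate gaps are limited. I would expect a small effect on the interval and little on the estimate.

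I would report 1.46, worded as follows: "Among patients with all three components measured, each doubling of admission EASIX was associated with a 10% higher hazard of death within 28 days (adjusted HR 1.10, 95% CI 1.05–1.15). This corresponds to a model-estimated HR of 1.46 (95% CI approximately 1.22–1.75) for a score of 32 versus 2, the medians of the top and bottom quartiles, at the same covariate values." Use the unrounded coefficient and standard error for the final digits.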